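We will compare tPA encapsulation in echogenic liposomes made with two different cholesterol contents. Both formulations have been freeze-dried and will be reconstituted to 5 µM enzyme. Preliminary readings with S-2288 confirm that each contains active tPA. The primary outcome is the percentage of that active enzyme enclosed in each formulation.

Because enclosed tPA may cleave S-2288, lysis gains alone could understate loading. We will measure rates with buffer (A), excess PAI-1 (B), Triton (C), and Triton followed by PAI-1 (D). The outcome will be 100 × B/A, with 100 × D/C as background. Activity persisting as PAI-1 increases, yet disappearing in D, represents enclosed enzyme rather than failed inhibition.

Reports on substrate access conflict, so we will check both formulations. Where C, corrected for Triton's effect on free tPA, clearly exceeds A, that corrected value will enter 100 × [1 − (A − B)/C] instead.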